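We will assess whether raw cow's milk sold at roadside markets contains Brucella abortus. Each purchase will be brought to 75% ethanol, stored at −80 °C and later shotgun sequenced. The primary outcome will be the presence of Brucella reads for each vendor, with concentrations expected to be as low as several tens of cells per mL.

Milk reads arise mainly from bovine cells, so sequencing total DNA can obscure rare bacteria. Brucella at the expected concentration remains detectable when ethanol storage is followed by host depletion.

With appropriate containment until inactivation, 1 mL milk equivalents will be pelleted at 16,000 × g, resuspended in 200 µL of PBS and processed with HostZERO, using a precooled bead mill at 50 Hz for 3 minutes. Target-free milk and blanks will be sequenced because, in laboratory experience, kit DNA can simulate Pseudomonadaceae enrichment. Vendor results will be called from the depleted libraries.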